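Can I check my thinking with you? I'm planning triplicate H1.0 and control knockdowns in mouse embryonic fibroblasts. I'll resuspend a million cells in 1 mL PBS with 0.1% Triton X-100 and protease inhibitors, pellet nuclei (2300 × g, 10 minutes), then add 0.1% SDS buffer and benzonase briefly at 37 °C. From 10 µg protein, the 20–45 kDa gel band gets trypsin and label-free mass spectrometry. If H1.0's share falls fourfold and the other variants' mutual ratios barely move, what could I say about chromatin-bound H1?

Let's follow H1 through the tube. Triton opens the membranes, we pellet the nuclei, and SDS and benzonase release their contents. We are therefore sampling H1 retained in nuclei, and our first question is whether that fairly represents chromatin-bound H1. At the salt concentration of PBS, H1 exchanges between sites but remains overwhelmingly bound, and stripping it takes roughly 0.4 to 0.6 M salt. The free pool is small and much of it will leak away. To fake a fourfold change, we would need a large, H1.0-specific loss in the knockdown preparations alone, which is implausible.

We might also wonder about benzonase, since SDS shortens its working life. Incomplete digestion could leave a viscous extract, but SDS, especially in the gel sample buffer, dissociates H1 from DNA anyway. Any remaining loss should be similar in both groups and is unlikely to single out one variant.

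Then we have the denominator. Suppose, for illustration, that H1.0 goes from 20% to 5% of H1. The others together must go from 80% to 95%, whether or not their amounts change. If they stayed constant, total H1 would have fallen by about 16%. If they all rose by about 19%, total H1 would be unchanged. Both cases give identical shares and mutual ratios, and our gel slice excludes most of the core histones that could distinguish them.

We could therefore say that the knockdown cut H1.0's share of chromatin-associated H1 about fourfold, and that no other measured variant preferentially took its place. That is a sound conclusion about composition. If we also want to say whether total H1 per nucleosome fell or was restored by a proportional rise in the others, we should measure H1 against a core histone such as H4 in the same extracts.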